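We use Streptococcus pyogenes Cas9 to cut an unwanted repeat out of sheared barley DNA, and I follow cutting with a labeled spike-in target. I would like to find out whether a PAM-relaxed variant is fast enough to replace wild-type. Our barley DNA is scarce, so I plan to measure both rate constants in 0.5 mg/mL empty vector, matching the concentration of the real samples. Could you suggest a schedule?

Spend some barley DNA first. Sheared genomic DNA can inhibit far more than an equal mass of plasmid. Wild-type may show a similar fast-phase rate yet stall with most target uncut, while the relaxed variant may cut nothing detectable. Barley's effect needs checking directly, so titrate each DNA separately at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL in small volumes. Add Cas9 last and sample from seconds to two hours. Report the fraction of total target cleaved at the plateau alongside each rate. If curves are flat, reduce the DNA before lengthening incubation.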